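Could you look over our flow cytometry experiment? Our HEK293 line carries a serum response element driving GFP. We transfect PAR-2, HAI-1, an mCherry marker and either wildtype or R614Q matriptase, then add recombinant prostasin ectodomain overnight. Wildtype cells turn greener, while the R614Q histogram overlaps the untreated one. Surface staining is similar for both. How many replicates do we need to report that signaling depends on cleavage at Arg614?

Change how you supply prostasin before adding replicates. The free ectodomain can stimulate wildtype cells while missing a signaling-competent zymogen, and a cytometer inherits that error just as a luminometer does. Surface staining cannot expose it.

1. Replace the protein with a plasmid encoding full-length, active prostasin, keeping its anchoring signal intact. Cotransfect it in the same amount as matriptase, HAI-1 and PAR-2.
2. Hold HAI-1 fixed, since it restrains basal signaling and preferentially inhibits cleaved matriptase.
3. Test wildtype, R614Q, inactive S805A and no matriptase against active prostasin, S238A prostasin and vector.
4. Use one mCherry gate throughout. Divide median GFP by that of the no-matriptase sample given the same prostasin plasmid.

Expect R614Q to approach wildtype with active prostasin, and expect inactive or single proteases to remain near baseline. That pattern would mean cleavage is dispensable here. If the shift is small, confirm it by measuring release of alkaline phosphatase from tagged PAR-2.

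The weakly active zymogen probably needs its partner in the same membrane, although differences in dose and timing have not been excluded.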